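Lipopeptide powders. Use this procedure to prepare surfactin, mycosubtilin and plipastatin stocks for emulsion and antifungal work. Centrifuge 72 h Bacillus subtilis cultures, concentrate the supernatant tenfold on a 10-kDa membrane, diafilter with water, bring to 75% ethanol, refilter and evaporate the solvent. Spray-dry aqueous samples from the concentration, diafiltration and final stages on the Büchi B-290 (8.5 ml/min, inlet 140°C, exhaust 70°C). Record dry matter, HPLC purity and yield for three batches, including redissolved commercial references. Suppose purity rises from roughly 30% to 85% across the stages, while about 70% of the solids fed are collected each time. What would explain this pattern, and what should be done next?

Although these lipopeptides are only about 1–1.5 kDa, in water they form micelles that a 10-kDa membrane retains. Diafiltration therefore washes away salts, sugars and other small solutes. Ethanol then breaks up the micelles, allowing the lipopeptides into the permeate while proteins and other large molecules stay behind. Each step raises their share of the dry matter.

The missing 30% of solids is unlikely to reflect heat damage. Evaporation cools the droplets, drying takes roughly a second, and an exhaust of 70°C is far too cool to destroy that much mass. Deposits on the glass and fines escaping the cyclone readily account for such losses in a bench dryer, consistent with similar recovery from crude and purified feeds.

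The rising purity thus comes from filtration, and the steady 70% yield reflects ordinary collection efficiency. Prepare stocks from the final-stage powder, store them sealed and dry, correct weighings for 85% purity, and proceed to the emulsion and antifungal assays alongside the commercial references.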